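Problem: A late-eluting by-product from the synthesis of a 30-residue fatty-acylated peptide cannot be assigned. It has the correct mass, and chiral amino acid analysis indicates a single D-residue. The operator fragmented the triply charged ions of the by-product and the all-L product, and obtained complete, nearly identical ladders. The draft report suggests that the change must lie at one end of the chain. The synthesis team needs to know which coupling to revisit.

That report could blame a terminal coupling for a central inversion. A 3+ precursor can give full coverage without site information, even though its lower proton mobility seems favourable.

1. Change the precursor to 4+. If a known central epimer is available, use it to verify this choice first, because the evidence for 4+ rests on one peptide and one instrument.
2. Acquire about twenty higher-energy collisional dissociation spectra each of by-product and all-L product, starting at 20% normalised collision energy.
3. Match b and y ions within 10 ppm, keeping charges separate, and divide each intensity by the matched total.
4. Subtract the all-L mean from the by-product mean for every y²⁺ ion, and apply a t-test. Independent all-L runs should differ by almost nothing.
5. Find the strongest significant gain. For y(n), suspect residue 30 − n or 29 − n, because the enhanced cleavage usually lies one or two bonds C-terminal to the inversion.

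Report a window of about three residues and confirm it by synthesis. Only central sites are known to respond, so another flat profile leaves the position unresolved.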